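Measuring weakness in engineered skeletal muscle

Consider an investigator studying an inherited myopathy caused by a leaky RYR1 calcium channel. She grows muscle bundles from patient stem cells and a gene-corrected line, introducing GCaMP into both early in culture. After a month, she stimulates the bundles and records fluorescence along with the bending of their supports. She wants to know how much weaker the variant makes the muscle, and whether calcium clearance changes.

A treatment shared by two groups cancels from their ratio only if it changes both by the same proportion. A calcium sensor need not do so. By binding calcium for weeks, it can ease damage in diseased cells while slightly impairing healthy contraction. Half or more of a deficit could disappear, however precise the replicates. Sensor expression must therefore be treated as an intervention in both genotypes.

First, divide each differentiation into untransduced, empty-vector and sensor arms. Begin with eight bundles per arm per line, use equal viral doses, and repeat across batches. Hold age, stimulation and external calcium constant when measuring force.

Second, find each arm's ratio, R = mean patient force / mean corrected force. The variant's cost is 1 − R in the untransduced arm.

Third, look for delivery effects by comparing the two sensor-free arms. Then quantify the sensor's influence as I = R(sensor) / R(empty vector). Its confidence interval comes from the genotype-by-vector interaction in a batch-adjusted model of log force. Masking gives a value above one, and absolute forces reveal whether rescue or control impairment is responsible. Pooling requires an interval that excludes meaningful distortion, which a nonsignificant test alone does not establish.

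Fourth, interpret the fluorescence as coming from possibly treated muscle. Compare it with sensor-free cells given Fura-2 shortly before recording. The dye buffers too, but only briefly. Measure time to 80% decay, which may lengthen even when amplitude and the fitted decay constant do not change.

Finally, follow up any rescue with an unrelated buffer such as parvalbumin, confirming where it localizes. Examine BiP transcripts and phosphorylation of AMPK and pyruvate dehydrogenase. Stress can improve without force recovering.

The evidence rests on one cardiac disease background, with an inferred mechanism. Skeletal muscle may show no bias or the opposite bias, so each system needs its own check.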